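A free energy curve that ripples between neighbouring simulation points is often a sign of a badly set noise level. When the fitting program is told that sampling error is the only noise, it must treat every other discrepancy as real, and it shortens its smoothing distance to follow them.

A comparable trap awaits anyone estimating how many virus genomes start replicating in a plant cell from the overlap of two fluorescent labels. One label can be scarcer, for unexplained reasons. Imposing a fifty-fifty mixture turns the reduced overlap into too low a count. What these share is a constraint whose error lands on an adjustable parameter.

**Exercise.**

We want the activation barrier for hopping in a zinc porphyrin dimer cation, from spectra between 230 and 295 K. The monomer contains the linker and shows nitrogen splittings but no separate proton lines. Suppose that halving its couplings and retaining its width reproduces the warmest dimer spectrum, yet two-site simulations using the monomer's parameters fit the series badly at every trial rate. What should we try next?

**Solution.** When searching the free parameter fails, examine what was constrained, because the search has been trying to compensate for it. The monomer width stands where the noise level and label mixture stood. It includes proton couplings that hopping averages, so the simulations are probably too broad. Forcing a fit should inflate the rates and could distort the barrier.

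The warm spectrum does not show that protons are negligible or that exchange has reached its fast limit. Probably, proton narrowing and hopping broadening happen to balance there. Simply freeing the dimer width, as one frees the noise, risks trading width against rate. Instead, record ¹H ENDOR on frozen monomer and dimer, for example at 80 K, and check that they agree. Add the largest isotropic proton couplings to the exchange model. Refit the monomer's residual width at every temperature with negligible exchange, then fix those widths and fit the rates.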